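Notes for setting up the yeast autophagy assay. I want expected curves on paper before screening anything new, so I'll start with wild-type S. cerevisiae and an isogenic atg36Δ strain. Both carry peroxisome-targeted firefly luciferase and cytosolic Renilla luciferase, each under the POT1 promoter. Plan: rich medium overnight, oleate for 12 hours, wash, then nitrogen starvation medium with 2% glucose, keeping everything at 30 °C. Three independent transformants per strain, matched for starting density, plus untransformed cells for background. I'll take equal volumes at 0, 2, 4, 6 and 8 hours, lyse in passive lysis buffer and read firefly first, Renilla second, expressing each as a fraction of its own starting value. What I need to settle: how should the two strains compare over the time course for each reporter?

If these curves misled me, I would suspect that light was lost without autophagy, which untransformed cells cannot reveal. Firefly luciferase is heat-sensitive, and either enzyme could undergo other proteolysis. To erase the strain difference, though, that loss would have to rival pexophagy. At 30 °C, with firefly sheltered in peroxisomes, I expect modest drift, and the atg36Δ firefly curve measures it. Renilla has no equivalent control here, so assigning its entire decline to autophagy would need an atg1Δ strain, but the strain comparison still holds.

Could continued synthesis hide degradation? Glucose represses POT1, so both reporters become largely fixed pools. Sampling equal volumes also means that residual division does not dilute the signal.

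Atg36 is the receptor for selective peroxisome degradation and is dispensable for bulk autophagy. I therefore expect wild-type firefly to fall substantially over the eight hours, while atg36Δ firefly stays much nearer its starting value, with some slow decline. Renilla should fall similarly in both strains, probably more slowly than wild-type firefly. The strains should separate clearly for firefly and roughly overlap for Renilla.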